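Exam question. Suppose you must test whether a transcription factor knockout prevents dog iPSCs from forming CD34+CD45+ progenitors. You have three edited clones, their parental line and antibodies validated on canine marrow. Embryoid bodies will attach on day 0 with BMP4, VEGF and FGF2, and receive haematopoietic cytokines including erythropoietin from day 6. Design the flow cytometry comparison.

Model answer. Antibody recognition of dog antigens is the obvious concern, but the marrow validation covers it.

The harder issue is that the quantity being compared is a passing state. When a system moves on from an early change, an endpoint can conceal that the change ever occurred. During simulated digestion of some lipid drug formulations, for example, aqueous drug plunges within minutes and then partly recovers, so the final sample understates the fall.

Here, parental progenitors could come and go before staining. At day 12, a customary time for human cells, both genotypes could be negative, hiding even a complete block.

Under this protocol, canine double-positive cells, apparently primitive in type, are most evident on days 6–7 as round cells first detach. They can be gone by day 9, for unknown reasons, although floating cells keep accumulating. I would therefore make day 7 the main comparison and stain sister wells daily on days 5–9, which should also help distinguish delay from absence. For each clone, I would test floating and adherent fractions and calculate yield as viable cells per well multiplied by the double-positive fraction.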